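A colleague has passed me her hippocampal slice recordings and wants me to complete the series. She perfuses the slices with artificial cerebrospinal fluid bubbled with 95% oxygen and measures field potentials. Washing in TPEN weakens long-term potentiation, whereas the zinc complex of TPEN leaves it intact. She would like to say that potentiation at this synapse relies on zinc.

That oxygenated bath matters. Oxygen lets TPEN take even firmly bound Cu(I) by locking it up as Cu(II). The zinc complex can't readily capture copper either, so her control doesn't distinguish the metals. I'll interleave slices receiving vehicle, TPEN, PSP-2 (a cell-permeant, Cu(I)-selective chelator) and PSP-2 loaded 1:1 with Cu(I), after titrating each for slice health, starting TPEN below 1 µM. If only the unloaded PSP-2 mimics TPEN, copper is implicated. If PSP-2 does nothing despite a measured drop in copper, zinc is a better bet, though still unproven.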